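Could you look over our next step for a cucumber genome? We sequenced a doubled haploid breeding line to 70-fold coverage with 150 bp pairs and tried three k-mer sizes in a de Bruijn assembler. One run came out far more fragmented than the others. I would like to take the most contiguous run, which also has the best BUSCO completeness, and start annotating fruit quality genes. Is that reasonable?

Yes, go ahead with that run. Fragmentation calls for extra suspicion when a diploid carries roughly 1% heterozygosity or more, because alleles can assemble apart and inflate the length while real sequence goes missing. In that case I would compare mapped depth and SNP density with their expected values. Your doubled haploid is essentially homozygous, so it has no divergent alleles to separate. The poor run probably reflects how that k-mer size handles repeats or coverage. Do the ordinary contamination and misjoin checks, mask repeats, and begin annotation.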